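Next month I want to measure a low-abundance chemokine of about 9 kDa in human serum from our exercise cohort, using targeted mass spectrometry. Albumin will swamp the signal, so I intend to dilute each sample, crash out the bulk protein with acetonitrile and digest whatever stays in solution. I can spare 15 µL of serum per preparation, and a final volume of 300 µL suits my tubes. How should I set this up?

The choice that needs most thought is the diluent, and it should be water. My volumes make a twentyfold dilution. There, water with 60–65% acetonitrile drops most abundant protein while small, scarce markers as a group mostly stay dissolved. My habitual PBS would bring those markers down at lower solvent percentages, so I could get a clear supernatant with little chemokine in it. Easing off to 50% would just leave more albumin.

I'll mix 15 µL serum with 105 µL water, add 180 µL acetonitrile, leave it for an hour at 20 °C and spin at 12,000 × g for 10 minutes. That should remove about 95% of the major proteins on average.

My chemokine may not follow the group, so I'll first spike the intact protein into spare serum and prepare it with water, PBS and 140 mM NaCl. I'll redissolve dried supernatants and pellets in one buffer and measure chemokine and albumin in both. If all three lose it, I'll screen 45–70% acetonitrile in water. If water keeps it, the cohort goes ahead in water.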